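A hasty reader sees that deleting yeast FLO11 makes colonies smooth and alters many genes, and concludes that smoothness alters them. Yet deleting CIS3 gives equal smoothness with few changes. Losing FLO11 does something extra, possibly through feedback, so its intended effect gets undeserved credit.

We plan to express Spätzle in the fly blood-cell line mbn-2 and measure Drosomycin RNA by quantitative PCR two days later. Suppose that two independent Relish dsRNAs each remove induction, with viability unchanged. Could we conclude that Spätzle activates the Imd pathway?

Again, losing a gene is being equated with losing one process, although its product may support others.

| Role | Yeast | Fly cells |
|---|---|---|
| Intervention | FLO11 deletion | Relish knockdown |
| Intended loss | Colony structure | Imd signalling |
| Possible extra loss | Feedback | Toll output |
| Narrower test | CIS3 deletion | Imd knockdown |

The conclusion could therefore invent a role for Imd. In S2 cells, Spätzle-induced Drosomycin reporters can need Relish plus Dorsal while upstream Imd components are unnecessary. That finding is not universal, so check it in mbn-2:

- Silence MyD88, which should block Toll signalling.
- Separately silence Imd and Kenny, confirming that each reduces Attacin A induction by heat-killed E. coli.
- If both spare the Spätzle response, report a Relish requirement with no evidence of upstream Imd involvement.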